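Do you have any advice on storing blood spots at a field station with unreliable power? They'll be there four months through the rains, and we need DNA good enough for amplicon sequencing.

Store them at room temperature, thoroughly dried and sealed with silica gel. Four months like that is normally fine for amplicon sequencing. Humidity is the main threat, so I'd skip the station freezer, where power cuts bring condensation.

Use Whatman 903 or 3MM paper and collect three to five spots of about 50 microlitres each, avoiding heparin, which inhibits PCR. Dry the cards flat and apart, away from sun and flies, for at least four hours and preferably overnight. In the rains they may never dry fully in open air, so finish them on a rack in a sealed box with plenty of silica gel. Don't dry them over a stove.

Put each card in its own zip bag, ideally foil laminate, with two or three 1 gram desiccant sachets. Group these in larger bags with a humidity indicator card, inside a gasketed plastic box with more silica. Keep it off the floor in the coolest room, away from a hot metal roof. A separate box for the current week saves opening the main store daily.

Have someone check the indicators weekly and change the desiccant when they reach 30%. Take about twice as much silica as you expect to need, sealed in small batches. Loose beads can be regenerated in an oven at about 120°C, though many sachets won't survive that.

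If transport is going out anyway, send batches monthly, keeping a spot from each person behind in case of loss. At the main lab, freeze them at minus 20°C with fresh desiccant, and let bags warm up before opening. FTA cards are a good, dearer alternative if you expect extreme heat or long delays.

Low-density samples will suffer first, so favour amplicons under about 300 bases if you can choose. It's also worth storing a few blanks and known low-density control spots with the samples, with matching controls frozen at the lab, so you can tell storage damage from assay trouble.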